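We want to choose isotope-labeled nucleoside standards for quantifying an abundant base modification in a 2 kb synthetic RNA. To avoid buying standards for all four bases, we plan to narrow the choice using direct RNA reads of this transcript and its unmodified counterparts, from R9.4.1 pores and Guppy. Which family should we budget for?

The family follows from the modified base, which pooled errors cannot reliably supply: pseudouridine and biotinylated cytidine both inflate mismatches mostly at U. Each site also has its own background error. It follows that you should score sites separately, for instance as sample mismatch fraction minus control mismatch fraction, then compare base counts in the 100 largest and 100 smallest scores. Support for this extends to one heavily modified synthetic template, and it can misassign 2′-O-methylation. Budget for the base enriched among the largest scores, and let mass spectrometry identify the particular analog.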